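Two blank stains might persuade you that a flagged blood culture holds nothing. Yet yeasts can still grow from it, possibly because sparse or clumped cells never reach the drops that either stain examines under the microscope.

Likewise, two inhibitors can both indicate that a neuron's calcium rise comes from internal stores, while calcium is also entering from outside. Both are judged in the cell body, and the entry probably happens out on the branches.

Each second test inherits the first one's sampling. Now consider this proposal.

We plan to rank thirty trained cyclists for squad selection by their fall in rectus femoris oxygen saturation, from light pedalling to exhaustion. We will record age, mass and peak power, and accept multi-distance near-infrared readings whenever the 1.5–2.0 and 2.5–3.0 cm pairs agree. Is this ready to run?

Here the pairs are our two stains, or our two inhibitors, and both sample through fat. The slope calculation cancels thin absorbers such as pigment, but millimetres of fat remain in the signal and probably mute both falls. A rider could lose a place for having slightly more of it.

So the plan needs changing, because agreement doesn't exclude dilution even in lean athletes. Measure everyone's fat thickness at the probe, and plot each pair's fall against it. Check whether the longer pair finds more total hemoglobin, which suggests layering. If falls diminish with thickness, account for that before ranking anyone.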